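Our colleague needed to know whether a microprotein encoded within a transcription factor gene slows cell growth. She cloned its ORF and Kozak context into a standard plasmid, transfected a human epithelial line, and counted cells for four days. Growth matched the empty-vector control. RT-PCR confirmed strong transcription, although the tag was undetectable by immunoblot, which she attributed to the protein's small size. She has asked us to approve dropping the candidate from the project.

Review: The growth curves cannot support that decision until the cells are shown to make the protein. An internal ORF stripped of its upstream sequence can be transcribed well while scanning ribosomes overlook its start. Removing the native leader looks helpful because it removes competing AUGs, but it can sacrifice more expression than it gains.

She should extend the insert to the 5′ end of the transcript used in these cells and prepare a second extended version with the upstream AUGs mutated. The tag and all 3′ sequence should stay the same. She should then compare both with her current plasmid for protein and mRNA. The AUG-free version is the likeliest high producer, since upstream AUGs still repress within a given leader.

This check belongs in DNA-transfected cells. Synthetic mRNA could understate the leader's value, and cell-free translation could rank the short construct first. Support for the effect rests on one gene, so her own blots must establish whether it operates here.

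Once a construct gives a band, she should repeat the growth assay against its start-codon mutant, which also verifies the band's identity.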